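A geneticist would naturally trust a gene copy number that comes out identically in every replicate. Yet a variant under a PCR primer can hide the same copy each time.

Likewise, a nearly full-length bacterial genome can lack many transfer RNA genes, because short reads cannot resolve the repeats containing them. Both losses depend on sequence and survive repetition.

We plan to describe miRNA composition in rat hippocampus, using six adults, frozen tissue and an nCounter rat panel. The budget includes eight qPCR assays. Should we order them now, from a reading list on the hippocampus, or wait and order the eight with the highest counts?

One recognition step again decides what appears, so its omissions could pass unnoticed.

- The panel corresponds to the primers or short reads.
- An undetected miRNA corresponds to the lost genes.
- Confirming the top counts examines only the survivors.

A major omission would inflate every other share. The nCounter human v1 kit can miss miR-124, for unknown reasons, even when qRT-PCR indicates that it dominates induced neurons. The rat panel may be fine, but needs checking.

Order from the reading list, including miR-124, and keep two assays for anchors with strong counts. Run them on the same RNA. If an abundant miRNA is missed, calculate normalised anchor counts × 2^(anchor Cq − target Cq) for each anchor. Put the average in the table, mark it as qPCR-derived, and recompute all shares.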